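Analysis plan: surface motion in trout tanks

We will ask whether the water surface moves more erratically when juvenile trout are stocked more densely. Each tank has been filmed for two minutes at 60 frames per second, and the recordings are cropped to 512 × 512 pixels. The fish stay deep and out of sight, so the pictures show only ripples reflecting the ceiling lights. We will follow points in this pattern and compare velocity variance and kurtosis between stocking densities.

We will use a 129 × 129 pixel window and one pyramid level for Kanade-Lucas-Tomasi tracking. Ripples resemble one another and keep deforming, so the default 31-pixel window with three levels can jump to the wrong ripple, inflating both of our outcomes. A wide window pools many ripples, and one level keeps the search nearby. The forward-backward error limit will be 8 pixels, since 0.25 pixels can discard most water tracks.

Minimum-eigenvalue features will be seeded on many frames and followed for 32 frames in each direction. Velocities will be calculated as v(t) = x(t+1) − x(t), and the mean over all trajectories in a recording will be subtracted.

These settings rest on limited qualitative tuning. We will therefore first try windows of 31, 65 and 129 pixels on one clip, examining track overlays, isolated velocity spikes and track survival. A smaller window will be adopted only if jumps remain equally rare.

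Results will be reported as image motion, noting that wide windows smooth fine movement and that surviving tracks tend to understate variance and kurtosis.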